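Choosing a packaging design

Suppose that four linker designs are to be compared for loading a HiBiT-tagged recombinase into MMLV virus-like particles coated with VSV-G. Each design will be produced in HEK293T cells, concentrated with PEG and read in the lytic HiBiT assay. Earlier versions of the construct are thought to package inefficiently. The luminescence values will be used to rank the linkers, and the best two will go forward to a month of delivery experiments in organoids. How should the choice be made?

A ranking is meaningful only if the light comes from the recombinase. Concentrated MMLV/VSV-G particles give lytic signal even without a tag, while buffer and unconcentrated medium from untransfected cells give almost none. Subtracting either blank therefore leaves the background in every design's score. It amounts to about 1% of the signal from particles with tagged VSV-G, but for an inefficiently loaded protein it could be much or all of the reading. Its actual share must be measured.

First, produce untagged particles alongside the candidates, ideally carrying the same recombinase without HiBiT, and put them through the same PEG precipitation. Three independent preparations of each kind is a workable number.

Second, read equal volumes of tagged and untagged material beside buffer. Undiluted, 10-fold and 100-fold samples make a suitable series, provided that your working dilution is included.

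Third, if you suspect unequal yields, check them by p30 capsid ELISA. Still compare luminescence directly, since the background has not been shown to scale with particle content.

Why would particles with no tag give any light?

The source is unknown. Particles give similar signal with or without a base-editor cargo, so that cargo is not required. HiBiT-like peptides in Gag-Pol or VSV-G might weakly complement LgBiT, or the signal might come from vesicles or other culture material concentrated with the particles. Identically processed untagged material is the right control under either explanation.

Finally, decide design by design. Where the untagged reading is near buffer or a negligible share of the tagged reading, use the value as usual. Where it is substantial, take the untagged replicates as the baseline, require the design to clearly exceed their spread, and confirm the recombinase by immunoblotting. Report any design that falls short as not detected above the untagged background, and give it no rank. Choose the organoid candidates only from those that pass.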